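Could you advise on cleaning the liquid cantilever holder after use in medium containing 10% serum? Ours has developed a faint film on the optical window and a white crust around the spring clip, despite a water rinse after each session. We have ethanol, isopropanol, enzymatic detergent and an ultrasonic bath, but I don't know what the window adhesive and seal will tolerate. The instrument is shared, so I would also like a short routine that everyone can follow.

Use the enzymatic detergent, followed by plenty of deionised water. The film is almost certainly serum protein, which water alone won't remove, and the crust is dried salts. Skip sonication and alcohols unless the manufacturer approves them, since they can loosen adhesives or damage seals.

For the existing deposits, remove the cantilever and soak only the normally wetted parts in lukewarm deionised water for 10 to 15 minutes, keeping electrical contacts dry. Follow with 10 minutes in fresh detergent at the label dilution, typically 1%, preferably a neutral formulation. Wipe the window lightly with a wet lens swab only once the crystals have dissolved, as they can scratch. Rinse thoroughly, dry and repeat if needed.

For the shared routine, post this beside the instrument:

1. Remove the cantilever as soon as you finish, before the medium dries.
2. Rinse the wetted surfaces with deionised water, pointing the contacts away from the flow.
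3. After serum or cells, apply fresh diluted detergent for five minutes, then gently swab the window and around the clip.
4. Rinse three times with deionised water, flushing under the clip without bending it.
5. Blow dry with gentle, clean nitrogen, or wick dry with lens tissue, especially beneath the clip, where trapped liquid leaves the crust.
6. Inspect under a lamp, store dry and covered, and initial the log.

If the crust survives, it may be calcium phosphate, so ask the manufacturer about a brief treatment with dilute citric acid. Ask about a compatible disinfectant too, since this routine does not disinfect. Haze that persists may be coating damage or liquid behind the window, and either needs servicing, as does a pitted clip.

Once the holder is clean, record the laser sum in water with a standard cantilever type. A falling value gives you early warning that the film is returning.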